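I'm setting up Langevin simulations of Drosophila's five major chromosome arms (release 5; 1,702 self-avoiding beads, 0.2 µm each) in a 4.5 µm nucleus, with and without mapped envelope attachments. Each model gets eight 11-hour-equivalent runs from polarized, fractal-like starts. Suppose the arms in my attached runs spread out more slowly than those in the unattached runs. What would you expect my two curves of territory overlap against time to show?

Let's first see how much room the arms have. Taking both sizes as diameters, we have about 7 cubic micrometres of beads in a 48 cubic micrometre nucleus, or 15% occupancy. An average arm has 340 beads, giving a relaxed radius of gyration of roughly 1.5 µm even as an ideal chain, against a nuclear radius of 2.25 µm. Five such arms cannot spread without entering one another's space, so slower spreading should mean slower growth of overlap.

We might worry about the roughly 50 Mb of heterochromatin missing from the assembly. At 70 kb per bead, that adds about 700 beads and raises occupancy to 21%. This could alter mixing times, but it is far from jamming, and both models omit the same material. It is unlikely to reverse their order.

We should also allow for saturation. Overlap has a ceiling, so the gap can shrink once the faster model levels off. To hide the difference entirely, both would have to relax before we sampled them, yet we can already resolve their different spreading rates.

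We therefore expect both curves to start at about the same low overlap, rise fastest early and then flatten. The unattached curve should climb sooner, with the attached curve below it and reaching any given overlap later. The gap should open early and may narrow late, although we cannot assume a shared plateau within 11 hours. That would show attachments delaying the loss of territories in this model.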